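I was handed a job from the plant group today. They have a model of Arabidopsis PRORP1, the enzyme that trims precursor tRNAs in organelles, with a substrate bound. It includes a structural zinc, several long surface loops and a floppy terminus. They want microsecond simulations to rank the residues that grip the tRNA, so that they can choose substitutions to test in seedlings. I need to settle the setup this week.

Ordinarily I would run ff19SB/OL3 in OPC and relax once 500 ns looked stable. But OPC can erode interfaces and intricate RNA folds later, and I could end up dismissing residues that really bind.

Would polarizable O3P help? With these force fields it can disorganize the protein within hundreds of nanoseconds, and my loops, tail and zinc site are likely starting points. I will stay with fixed charges and add a matched ff14SB/OL3 system in SPC/E.

Each system gets appropriate ion parameters, a restrained zinc, staged equilibration and four 500 ns replicas before I extend it. I will log enzyme-tRNA contacts and the tRNA's tertiary contacts right to the last frame, with the same cutoffs everywhere. If something becomes more mobile, I will check separate protein and RNA RMSDs and watch that region for unraveling before crediting it as sampling.

These warnings rest on few systems, and a stable run can still be wrong. I will recommend residues that rank highly in both setups and flag the disagreements as unresolved.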